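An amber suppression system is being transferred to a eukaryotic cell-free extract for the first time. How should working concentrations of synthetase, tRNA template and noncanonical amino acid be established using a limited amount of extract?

Titrate one component at a time in 10 µL reactions with a fluorescent amber reporter, starting with the tRNA template, which is often limiting and also competes with the reporter for transcription. First confirm that the wild-type reporter expresses well, then fix the reporter DNA, magnesium and extract lot.

Reasonable starting ranges are:

- Test the tRNA template at 0, 5, 15, 45 and 90 ng/µL, with 2 µM synthetase and 2 mM amino acid.
- Test the synthetase at 0, 0.5, 1.5, 5 and 10 µM at the best template level, keeping storage buffer constant because glycerol and salt affect translation.
- Test the amino acid at 0.3, 1, 2 and 5 mM, matching solvent and pH.

Run duplicates, and include wild-type and no-amino-acid controls in each round. Then check twofold changes in template and synthetase together, since their optima interact. The whole exercise takes about 0.6 mL of reaction mix, so aliquot the extract beforehand to avoid refreezing.

Choose the lowest concentrations that sit comfortably on the yield plateau with little signal in the absence of amino acid. Credit the synthetase only if yield exceeds the zero-enzyme reaction. In tobacco BY-2 lysate, host enzymes appear to load azido-Phe onto the E. coli tyrosine suppressor tRNA, so check your own combination. Run wild type with the same additions to reveal inhibition, and confirm incorporation by mass spectrometry. If no template level works, try 2 to 10 µM purified, refolded tRNA, since the extract may not process your transcript.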